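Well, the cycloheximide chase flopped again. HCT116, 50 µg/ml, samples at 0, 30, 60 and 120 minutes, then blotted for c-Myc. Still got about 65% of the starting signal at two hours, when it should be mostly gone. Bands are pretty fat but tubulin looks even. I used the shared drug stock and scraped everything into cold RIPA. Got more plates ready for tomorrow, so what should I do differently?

My best bet is that the blot is saturated. Fat bands can make a large drop look small, and even tubulin won't reassure you if that is saturated too. Next most likely is weak cycloheximide. Your dose is standard, and with a half-life of around 20 to 30 minutes, c-Myc should be near or below 10% by two hours.

You can tell these apart with the lysates you already have. Rerun them at 5 to 10 µg per lane beside 100, 50, 25 and 12.5% of the time zero load, using short exposures. If the two-hour sample matches the lowest dilution, the chase worked. If the dilutions scale properly and it still sits above half, suspect the drug.

For tomorrow, I'd cover both:

- Make fresh cycloheximide at 50 mg/ml in DMSO and use it at 1:1,000. Treat one extra plate with the shared stock for 120 minutes as a comparison.
- Use cells at 60 to 80% confluence, and premix the drug in medium taken from the plate, because fresh serum induces c-Myc.
- Sample at 0, 15, 30, 45, 60 and 120 minutes, with a 120-minute DMSO control.
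- Rinse with ice-cold PBS and lyse immediately with protease and phosphatase inhibitors. Sonicate briefly before spinning so that nuclear c-Myc is recovered consistently.
- Load within the range your dilutions support, and normalize to total protein.

If it still looks stable, check that translation has stopped. Add puromycin at 10 µg/ml for the last ten minutes, with and without cycloheximide, and blot for puromycin. The smear should almost vanish with the drug. Probing for MCL1, which is also short-lived, is a handy alternative.

If the block works but your band persists, you may be measuring a nonspecific band. c-Myc runs at about 57 to 65 kD, close enough to tubulin for leftover signal to mislead you, so probe for it first and confirm with a second antibody such as Y69.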